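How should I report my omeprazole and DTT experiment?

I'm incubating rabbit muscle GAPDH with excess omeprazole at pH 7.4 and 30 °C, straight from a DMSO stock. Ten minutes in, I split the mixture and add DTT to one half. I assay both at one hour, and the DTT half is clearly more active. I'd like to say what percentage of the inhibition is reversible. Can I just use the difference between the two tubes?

That difference would appear even if nothing were reversed, because one tube kept losing activity for fifty minutes while DTT quenched the drug in the other. The reading you need is the activity at the moment you added DTT.

Calculate the recovered fraction as (A_after − A_at_addition)/(A_control − A_at_addition), using a drug-free control given the same DTT. Do this with 5 mM DTT added when about three quarters, half and a fifth of the activity remain. The early addition helps separate a stable adduct from damage that builds slowly.

Be prepared for zero. Your omeprazole never saw acid, so the stomach's disulfide mechanism may not apply. At neutral pH, cysteine is thought to attack carbon 2 of the benzimidazole, leaving a thioether that survives DTT.

Back this up with Ellman counts in SDS before and after 15 minutes of reduction. Spin out precipitate, desalt and redetermine protein first. With a resistant adduct, the missing thiols stay missing. Don't assume that outcome for GAPDH, though, since the evidence covers very little ground and the bond assignment is indirect.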